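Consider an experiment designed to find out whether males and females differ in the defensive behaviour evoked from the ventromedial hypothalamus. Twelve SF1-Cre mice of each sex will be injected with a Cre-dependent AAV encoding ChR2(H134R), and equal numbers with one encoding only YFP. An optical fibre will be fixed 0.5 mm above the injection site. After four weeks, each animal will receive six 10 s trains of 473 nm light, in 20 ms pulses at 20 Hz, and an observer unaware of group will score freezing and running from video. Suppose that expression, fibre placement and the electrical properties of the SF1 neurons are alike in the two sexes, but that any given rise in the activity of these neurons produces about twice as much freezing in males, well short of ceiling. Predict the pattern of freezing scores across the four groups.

I start from the fact that freezing was established as a measure of defence largely in male rodents, and it relies on the animal expressing that state by keeping still. Females can favour active responses in some settings, and strong SF1 stimulation can turn freezing into running. Could that distort the comparison? Males would have to lose much of their freezing time to running to erase a twofold difference. But the supposition already concerns the freezing actually produced by a rise in activity, and running is scored separately. Lower female freezing need not mean less fear, but the predicted scores stand.

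I also wonder whether the stimulation transfers equally between the sexes. It relies on comparable light delivery, opsin levels and excitability, and these are alike here. ChR2(H134R) closes fairly slowly, so 20 ms pulses at 20 Hz may not give exactly one spike each, but any extra or missed spikes should affect both sexes similarly. Both therefore receive about the same rise in activity, and with freezing well short of ceiling, nothing should compress the difference.

I predict low, similar freezing in YFP males and YFP females, a clear increase in ChR2 females, and the highest scores in ChR2 males, whose increase over their controls should be about twice that of the females. As an illustration, if both control groups froze for 5% of the stimulation period and ChR2 females for 25%, ChR2 males would be near 45%. That pattern is a sex-by-virus interaction.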